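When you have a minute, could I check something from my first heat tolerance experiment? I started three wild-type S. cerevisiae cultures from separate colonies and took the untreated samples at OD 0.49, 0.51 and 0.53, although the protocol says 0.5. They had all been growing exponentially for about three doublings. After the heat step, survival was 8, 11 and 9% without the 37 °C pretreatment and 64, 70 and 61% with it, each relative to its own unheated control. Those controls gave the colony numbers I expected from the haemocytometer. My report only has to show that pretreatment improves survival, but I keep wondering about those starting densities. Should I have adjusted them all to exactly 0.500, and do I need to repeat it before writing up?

No, you didn't need to adjust them, and you don't need to repeat it. ODs of 0.49 to 0.53 are what a protocol means by 0.5. That spread represents only about ten minutes of growth, and all three cultures were in exponential phase. Dividing each by its own unheated control also accounts for the small differences in cell number.

Your result is clear: mean survival rose from about 9% to 65%, roughly sevenfold, and all three independent cultures agree.

In the methods, say that cultures were sampled at OD 0.49 to 0.53 and explain how you calculated survival. Plot the individual values, joining each culture's pair with a line. If the report needs a statistical test, a paired t-test is suitable, provided each culture was split between the two treatments. Go ahead and write it up.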